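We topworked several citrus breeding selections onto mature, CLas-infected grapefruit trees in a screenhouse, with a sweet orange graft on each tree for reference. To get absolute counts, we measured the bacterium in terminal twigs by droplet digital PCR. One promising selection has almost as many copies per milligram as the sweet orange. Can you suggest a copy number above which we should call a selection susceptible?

No twig threshold can support that call. The grapefruit probably supplies bacteria to each graft, and digital PCR also counts dead cells. Strongly positive twigs can accompany negative leaves and noninfectious budwood.

Assay midribs and flush repeatedly. Graft apical budwood onto healthy sweet orange, checking recipient leaves at 12 and 24 months. Lastly, cut back to 5 cm above the union and assay new leaves after 30 days. Reject selections only for reproducible leaf infection or transmission matching your reference. Evidence for topworked trees is lacking, so confirm that reference grafts turn positive in each test.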